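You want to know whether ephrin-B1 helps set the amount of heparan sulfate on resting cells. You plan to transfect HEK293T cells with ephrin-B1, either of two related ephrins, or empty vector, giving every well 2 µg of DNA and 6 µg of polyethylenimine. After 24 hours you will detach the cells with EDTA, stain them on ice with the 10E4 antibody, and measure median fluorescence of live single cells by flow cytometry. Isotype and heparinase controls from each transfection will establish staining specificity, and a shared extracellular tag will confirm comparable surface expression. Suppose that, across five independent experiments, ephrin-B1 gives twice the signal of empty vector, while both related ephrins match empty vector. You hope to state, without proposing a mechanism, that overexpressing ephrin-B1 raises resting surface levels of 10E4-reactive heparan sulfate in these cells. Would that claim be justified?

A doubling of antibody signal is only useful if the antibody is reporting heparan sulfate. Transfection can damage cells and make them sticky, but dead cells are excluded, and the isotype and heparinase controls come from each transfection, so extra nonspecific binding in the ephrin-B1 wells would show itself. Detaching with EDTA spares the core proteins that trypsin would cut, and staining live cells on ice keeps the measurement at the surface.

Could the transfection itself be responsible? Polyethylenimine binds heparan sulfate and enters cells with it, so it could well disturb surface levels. Would equal doses cancel that disturbance? They would only if every construct left the cells equally affected by it. Suppose untouched cells read 100 and uptake of the polymer lowers them to 45. If ephrin-B1 merely slows that loss, its cells might read 90, while empty vector and both related ephrins stay at 45. I would get a specific, heparinase-sensitive doubling in all five experiments with no rise above the resting level. Every planned control receives the polymer, so none shows where that level lies. I cannot tell how much depletion remains at 24 hours, but my claim depends on ruling it out.

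The statement would therefore not be justified. I could report only that ephrin-B1 gives higher 10E4 staining than empty vector after polyethylenimine transfection.

I will repeat the comparison with a lipid reagent at similar surface expression, harvesting untreated cells alongside. Cationic lipids can also engage proteoglycans, so I will first confirm that the empty-vector cells stain like the untreated ones. If ephrin-B1 then exceeds both, I can say that it raises resting levels. An increase confined to polyethylenimine would instead suggest protection from loss caused by the reagent.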